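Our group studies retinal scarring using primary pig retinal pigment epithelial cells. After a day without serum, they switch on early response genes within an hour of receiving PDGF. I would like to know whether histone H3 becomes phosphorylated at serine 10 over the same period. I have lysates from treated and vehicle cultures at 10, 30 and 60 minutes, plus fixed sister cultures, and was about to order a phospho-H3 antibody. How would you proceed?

Order two antibodies, one for conventional H3S10ph and one for H3K9me2S10ph. Dimethylation of lysine 9 hides the neighboring phosphate from many conventional antibodies, and those methylated tails account for the detectable EGF response in starved human fibroblasts. PDGF can raise the dual mark in retinal epithelial cells too, so a single standard blot risks a false negative.

Begin with nitrocellulose spots of unmodified, K9me2, S10ph and K9me2S10ph peptides, using 0.5 and 1 µg of each. Proceed once the dual-mark reagent detects only its own peptide. Use your fixed cultures to make sure cell cycle distributions agree, since mitosis also elevates this mark.

Next, probe replicate membranes for both marks and total H3, blocking in BSA and loading within each antibody's linear range. Correct every band for loading, then divide by the corrected vehicle mean at that time. Plot the marks separately.

Results vary among labs, and your pig cells may induce either form. Check both time courses before calling phosphorylation unchanged, and remember that bulk lysates can conceal increases confined to your genes' promoters.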